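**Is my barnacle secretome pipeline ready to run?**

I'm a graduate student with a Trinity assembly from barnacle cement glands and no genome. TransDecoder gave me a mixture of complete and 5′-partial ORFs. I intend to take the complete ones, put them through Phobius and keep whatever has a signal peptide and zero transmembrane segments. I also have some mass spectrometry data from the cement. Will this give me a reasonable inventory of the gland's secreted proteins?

**Best answer:** It will probably undercount them, because you are trusting the predicted starts. TransDecoder can choose a methionine upstream of the real one, even in an ORF it calls complete. When no in-frame stop intervenes, it can also read from the very edge of the transcript, so a 5′-partial ORF may hold an entire protein. Either way, the signal peptide ends up behind extra residues, and Phobius may label it a transmembrane helix. Your filter would throw that protein away.

The essential change is to trim and retest before filtering:

1. Give Phobius every ORF, including the 5′-partials.
2. Pull out sequences that have no signal peptide but do have a helix beginning within 70 or so residues.
3. Walk upstream from that helix to the nearest methionine, drop everything ahead of it and log the change. Going downstream could destroy the hydrophobic core. If you find no methionine, call the sequence unresolved.
4. Put the trimmed versions through Phobius, and adopt a start only when it yields a signal peptide.
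5. Pool these with your first-round hits, keeping them flagged. Now you can exclude anything that still has a helix.

This advice rests on limited practical experience, and 70 is only a guess. Plot the fraction rescued against the original helix position, and extend the range if rescues have not tailed off.

Be careful across a whole proteome, because real membrane anchors can also look like signal peptides once trimmed. Homologs should begin near your new start, the discarded piece should not be conserved, and another predictor such as SignalP should agree on the cleavage site. Search your spectra against the untrimmed sequences too, since peptides from a discarded piece count against the trim.

To estimate what a single pass would have cost you, calculate rescued / (rescued + first-round positives). You will still miss signal peptides that were never assembled and proteins exported without one.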